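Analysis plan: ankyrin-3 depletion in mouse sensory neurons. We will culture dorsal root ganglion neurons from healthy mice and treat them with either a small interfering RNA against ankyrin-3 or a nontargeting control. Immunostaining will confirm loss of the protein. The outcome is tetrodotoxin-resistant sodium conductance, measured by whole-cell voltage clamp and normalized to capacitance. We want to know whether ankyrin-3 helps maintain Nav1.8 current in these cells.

Nav1.8 conductance depends measurably on ankyrin-3 in sensitized or injured neurons, but not in resting ones, so even successful knockdown could look ineffective. Once knockdown is established, we will therefore give each coverslip 250 µM 8-Br-cAMP for 30 minutes at 37°C, immediately before recording. The primary comparison will be stimulated knockdown against stimulated control, adjusted for culture. Because the supporting evidence is limited, smaller unstimulated groups will check this dependence in our cells. We will interpret a negative result only if stimulation demonstrably raises conductance in the controls.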